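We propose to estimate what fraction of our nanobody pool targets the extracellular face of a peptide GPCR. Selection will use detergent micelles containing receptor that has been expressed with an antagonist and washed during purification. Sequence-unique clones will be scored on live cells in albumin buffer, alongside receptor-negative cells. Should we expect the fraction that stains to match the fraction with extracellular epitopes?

Review: Most readers will fear that sticky clones inflate the count, but the receptor-negative cells will expose those. My concern is that the target is scored alone after being prepared with a partner. Where neighbours help to sustain an interaction, testing without them understates it. A mutant of the gene activator EWS/FLI can seem inert on a lone DNA repeat and yet drive the whole promoter, possibly with help from adjacent factors.

The antagonist may be such a neighbour here. Expect an underestimate, of unpredictable size, with the missing clones wrongly credited to the cytoplasmic face.

Some nanobodies from nominally empty receptor bind its outer surface on cells only in a particular ligand's presence. Please score each clone with vehicle, every ligand used in expression or purification, an agonist and two further, differing antagonists. Maintain about 99% occupancy from preincubation to acquisition, and give control cells the same ligands. Report ligand-independent, ligand-blocked and ligand-dependent binders separately, and leave the rest unassigned pending permeabilized staining.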